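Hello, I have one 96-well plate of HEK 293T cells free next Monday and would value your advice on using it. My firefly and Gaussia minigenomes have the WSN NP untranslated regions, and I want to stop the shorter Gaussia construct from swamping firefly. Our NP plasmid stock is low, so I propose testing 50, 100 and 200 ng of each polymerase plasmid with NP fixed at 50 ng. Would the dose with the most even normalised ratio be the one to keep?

Prepare more NP plasmid before Monday. With your constructs and cells, a polymerase-only series evens out the ratio while reducing actual expression, firefly above all, so you would end up keeping a weaker assay. Firefly goes up when NP accompanies the extra polymerase.

Run 50, 100 and 200 ng of each of PB1, PB2, PA and NP, padding to equal DNA with pUC18. Include the reporters singly and combined, and read at 24 hours. Keep the dose that lifts raw firefly in the combined wells furthest above its 50 ng value.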